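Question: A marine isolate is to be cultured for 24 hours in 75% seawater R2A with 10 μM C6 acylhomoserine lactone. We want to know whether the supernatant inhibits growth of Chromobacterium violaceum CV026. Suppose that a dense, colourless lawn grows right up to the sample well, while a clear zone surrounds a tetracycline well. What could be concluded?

Model answer: One might fear that the lawn is too heavy to reveal inhibition, but the tetracycline zone shows that it can.

The missing colour resembles a harder problem, in which a signal erased by the medium is taken as the work of cells. Seawater R2A alone can abolish CV026's purple response to this dose of lactone, by an unknown route. A degradation claim would thus call for pelleted cells incubated in phosphate-buffered saline.

That effect may well be operating here, but it misleads only someone who scores pigment. This question concerns growth, and a dense lawn has grown whatever its colour. The plate can be read as usual, without transferring cells to buffer: the supernatant causes no detectable inhibition of CV026 under these conditions.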